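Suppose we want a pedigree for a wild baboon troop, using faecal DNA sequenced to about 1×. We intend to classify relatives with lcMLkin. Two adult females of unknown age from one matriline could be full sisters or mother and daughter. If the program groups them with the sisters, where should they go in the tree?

A daughter inherits one maternal copy everywhere. Full sisters independently match on each parent's contribution half the time, so they share zero, one or two copies in proportions ¼, ½ and ¼. Mismatch along chromosomes is therefore steady for mother and daughter but uneven for sisters.

lcMLkin's genome-wide summary discards this arrangement. It sometimes calls ancient human parent–child pairs siblings, and could conceivably do so in baboons.

Hence, plot mismatch in 1 Mb windows beside known pairs of both kinds at matching coverage. Place the females where their profile and other relatives jointly point, or else leave their generations unassigned.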